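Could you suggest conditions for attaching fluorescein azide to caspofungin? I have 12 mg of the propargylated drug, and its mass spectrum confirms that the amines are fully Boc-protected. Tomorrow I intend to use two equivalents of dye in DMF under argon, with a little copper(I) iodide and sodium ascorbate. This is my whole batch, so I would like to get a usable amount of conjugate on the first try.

Put 2,2′-bipyridine in from the beginning. Even fully protected caspofungin can fail to couple without a ligand, probably because its clustered hydroxyls and amides capture the catalyst. As a first guess, combine 0.2 equivalents of bipyridine with 0.2 of your copper salt, then add that mixture and 0.4 equivalents of ascorbate. Take an LC-MS sample at two hours, warming to 60°C if the reaction lags. Experience elsewhere is mixed and the evidence is slight, so test tiny portions with and without bipyridine before committing your batch.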